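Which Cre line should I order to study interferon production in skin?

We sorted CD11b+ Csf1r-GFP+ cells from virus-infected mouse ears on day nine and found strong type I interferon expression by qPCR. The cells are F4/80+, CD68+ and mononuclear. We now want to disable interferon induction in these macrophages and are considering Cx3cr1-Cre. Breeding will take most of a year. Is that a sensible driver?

Identify the producing cells before you breed, because that driver could miss them. Infected skin can accumulate Ly6G+ cells that share your entire phenotype, including nuclear shape, yet lack CX3CR1 reporter expression and are probably not monocyte-derived. They can outnumber the earlier monocytes by day nine, and they can make type I interferon.

Repeat the sort with Ly6C and Ly6G antibodies, using 1A8 because Gr-1 sees both molecules. From CD11b+ singlets negative for CD19, CD90 and NK1.1, collect Ly6C+Ly6G− cells, Ly6C+Ly6G+ cells and the remainder. Record their numbers and run your qPCR on each, at an early time as well as day nine. Then examine the same gates in CX3CR1-GFP animals that do not carry your other GFP reporter.

If the signal lies in Ly6G−, CX3CR1+ cells, your driver is a reasonable candidate. If it lies in Ly6G+ cells, the cross could leave the source intact. This division of labour rests on one infection model, so let your own sort guide the order.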